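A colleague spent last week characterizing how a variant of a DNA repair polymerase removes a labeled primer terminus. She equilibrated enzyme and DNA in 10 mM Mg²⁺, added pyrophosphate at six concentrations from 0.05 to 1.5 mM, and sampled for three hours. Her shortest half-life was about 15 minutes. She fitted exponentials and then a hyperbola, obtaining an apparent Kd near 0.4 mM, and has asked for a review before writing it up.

Most researchers would begin just as she did, by titrating within the soluble range and fitting the observed rates, and here that is correct.

A different design becomes worthwhile when an enzyme needs more than roughly 5 mM pyrophosphate to approach saturation and also reacts within seconds. Withholding magnesium until time zero then buys about 30 seconds of measurement before the salt precipitates. Her enzyme meets neither condition. Her top concentration is already almost four times the apparent Kd, which covers nearly 80% of the curve. Moreover, a reaction with a 15-minute half-life would advance only about 2% in that brief window, so supersaturated samples would tell her almost nothing.

Magnesium also remains in more than sixfold excess throughout, leaving little reason to worry about depletion.

She should retain her order of addition and her fit to k = kmax[PPi]/(Kd,app + [PPi]). After the customary look at residuals and endpoints, she can report the constants with confidence intervals, buffer and temperature. The Kd should keep its label of apparent, because translocation can contribute to it.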